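A few percent of human platelet lysate in a culture medium can switch on interferon signalling, an antiviral alarm, in brain tumour cells. Nobody knows which ingredient is responsible. Wells labelled "untreated" are then already stimulated, which probably makes test compounds look weaker than they are.

The difficulty reaches well beyond cell culture. A label records what the experimenter withheld, while cells respond to everything that reaches them.

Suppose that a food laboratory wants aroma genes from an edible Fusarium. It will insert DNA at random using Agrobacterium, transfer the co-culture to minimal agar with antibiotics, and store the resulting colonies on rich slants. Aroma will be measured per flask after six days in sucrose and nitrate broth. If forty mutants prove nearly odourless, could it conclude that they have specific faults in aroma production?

That conclusion leans on an earlier test, in which every strain apparently managed without added nutrients. But a test of doing without is too easily passed when the surroundings furnish what was withheld. Here the unlisted contribution may come from living company, since untransformed fungus and bacteria share the plate. Such feeding is unproven, but it would mean that changing the medium, as one does for the tumour cells, is not enough. The company has to go. Otherwise a mutant that is odourless because it hardly grows could be credited with an aroma gene.

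Selection on minimal agar can recover mutants that barely grow on it alone, and a search for low output gathers them among the hits. Before drawing conclusions, the laboratory should raise all forty from single spores on rich medium, free of bacteria. It should then compare equal numbers of washed spores with the parent for a week on rich, minimal and screening media, and weigh the growth in the aroma flasks. Strains that need rich medium should receive amino acids, vitamins or nucleobases, first pooled and then singly. If a nutritional defect is to blame, the right supplement should bring back growth and smell together.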